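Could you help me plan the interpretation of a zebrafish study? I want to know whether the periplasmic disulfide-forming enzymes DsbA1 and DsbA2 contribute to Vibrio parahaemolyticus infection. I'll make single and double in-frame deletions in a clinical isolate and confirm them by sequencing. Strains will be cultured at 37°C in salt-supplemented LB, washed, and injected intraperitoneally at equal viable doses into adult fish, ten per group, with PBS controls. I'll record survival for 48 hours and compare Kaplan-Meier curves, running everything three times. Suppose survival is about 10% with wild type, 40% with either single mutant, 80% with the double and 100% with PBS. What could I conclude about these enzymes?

The main alternative to consider is that the mutants simply grow poorly, so the fish clear them more easily. Equal viable doses remove differences in the starting inoculum, but not in later multiplication. To explain a rise in survival from 10% to 80%, a general growth defect would probably have to be substantial. DsbA enzymes fold exported proteins and are usually dispensable for aerobic growth in rich medium, so I would not expect severely sick strains, and a large defect should be apparent as you grow the inocula. Growth curves at 37°C and at tank temperature would document this. Poorer persistence specifically inside the fish would itself be a contribution to infection, so it would not undermine your question.

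Another possibility is that the phenotype comes from neighbouring genes or an incidental mutation. Sequence-confirmed in-frame deletions make polar effects unlikely, and two separate single mutants that are both attenuated, with a stronger effect in the double, would be hard to explain by chance mutations. Complementation would be useful confirmation, but this is not a likely explanation of the pattern.

With about 30 fish per strain, the difference between wild type and the double mutant is large. The intermediate steps are less precise, so their support should come from the survival curves and their consistency across runs.

You could conclude that DsbA1 and DsbA2 both contribute to the lethality of this isolate in intraperitoneally infected zebrafish. Neither fully compensates for loss of the other, and losing both attenuates the strain more strongly, which is consistent with overlapping or additive roles. The double mutant still kills about 20% of fish, so some virulence remains without them. These results do not identify the affected substrates, separate survival in the host from direct damage to it, or address intestinal colonization, which injection bypasses.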